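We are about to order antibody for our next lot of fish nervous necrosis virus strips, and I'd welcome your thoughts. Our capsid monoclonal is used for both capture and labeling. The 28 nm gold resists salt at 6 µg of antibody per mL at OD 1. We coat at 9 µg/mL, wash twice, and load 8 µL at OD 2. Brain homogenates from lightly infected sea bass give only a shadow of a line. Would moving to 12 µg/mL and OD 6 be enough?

Hold the order until you know whether you need more antibody or less. Nominal antibody per strip is loading × OD × volume in mL, so your change would quadruple it, from about 0.14 to 0.58 µg. Because your detector shares its epitope with the capture antibody and binds first, either increase could hide the virus from the line. Two washes and a multivalent capsid are no guarantee against that.

Make small batches at 3, 6, 9 and 12 µg/mL. Block and wash them, then look for aggregation in their spectra, particularly at the lowest loading. Try all four at OD 0.5, 1, 2, 4, 6 and 8, staying with 8 µL. Give each combination at least two strips with weakly positive homogenate and two with negative homogenate.

Keep whichever stable formulation gives the strongest line without marking the negatives. If it is at the end of either range, go further. Then compare it with today's recipe on replicated dilutions.

I can't predict the winner, because the limited evidence differs between labs. Some such strips prefer OD 0.5, and others gain until background caps them around OD 4–6.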